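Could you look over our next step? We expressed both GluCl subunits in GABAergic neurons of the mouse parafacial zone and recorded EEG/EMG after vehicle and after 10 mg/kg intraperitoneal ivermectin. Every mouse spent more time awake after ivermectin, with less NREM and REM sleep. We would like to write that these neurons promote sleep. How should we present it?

Report that the pattern matches ivermectin's own effect, and draw no conclusion about the neurons yet, even a tentative one. At 10 mg/kg, the drug can cause these changes without a functional channel, and can do so consistently across mice.

Prepare β-only controls with the same surgery. Record 24 baseline hours and at least 48 hours after dosing, beginning at 5 mg/kg. Accept a dose only if no sleep state shifts and the confidence intervals exclude effects of the size you seek. Dropping to 2.5 mg/kg risks losing the silencing phenotype. Evidence for this narrow window is limited, so also confirm silencing in your two-subunit cells by electrophysiology on day two.

Next, give both groups vehicle and then ivermectin at the same circadian time. Record for four days, separating each day's light and dark phases. Subtract the controls' ivermectin-minus-vehicle change from that of the two-subunit mice, and test the group × treatment interaction.

Controls given 10 mg/kg can reveal whether your original effect exceeds the drug's. Your neurons may still regulate sleep.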